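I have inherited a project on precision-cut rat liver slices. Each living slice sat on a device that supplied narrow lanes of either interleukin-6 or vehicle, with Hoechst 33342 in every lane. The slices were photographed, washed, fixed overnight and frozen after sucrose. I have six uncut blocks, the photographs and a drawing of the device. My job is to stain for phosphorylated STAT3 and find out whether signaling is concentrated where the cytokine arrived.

The detail that matters is that Hoechst went into living tissue, and nothing anchors it covalently. Its pattern can survive fixation and cutting, then spread to all nuclei in my first wash. Leftover dye probably reaches cells that are now all permeable. If I stain as usual, I could lose my only record of delivery within each section. Skipping DAPI would not save it, and neither would a quick picture in PBS. I need the map while the sections are dry.

1. I will cut serial sections perpendicular to the lanes and reserve neighbors in case a slide gets wet.
2. I will let frozen slides warm in a closed box of desiccant to guard against condensation, then air-dry them away from light.
3. I will scan whole sections for Hoechst and tissue outline, with no buffer, mountant or coverslip. Nothing gets wetted until I can see the labeled delivery surface and bands that agree with the drawing and photographs.
4. I will stain those same sections for phosphorylated STAT3. A nuclear counterstain is fine by then.
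5. I will align each stained image to its dry scan using edges and vessel openings. Aligning on STAT3 would build in the answer.
6. I will mark lane centers on the dry scan, transfer them and place strips of identical width and depth, checking that alignment error is much smaller than their width. I will then compare positive area divided by tissue area between cytokine and vehicle lanes.

I cannot assume the gaps between lanes were unexposed. To check our spacing, I should run the top dose through one isolated lane and see how far signaling extends.

The spreading has only been described qualitatively, in tumor slices, so I will begin by imaging a spare liver section, wetting it and imaging it again.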